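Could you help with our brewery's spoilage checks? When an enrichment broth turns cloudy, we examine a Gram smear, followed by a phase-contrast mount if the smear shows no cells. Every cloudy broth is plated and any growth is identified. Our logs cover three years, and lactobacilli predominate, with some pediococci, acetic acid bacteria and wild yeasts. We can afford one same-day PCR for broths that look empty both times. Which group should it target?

The natural first choice is lactobacilli, because they lead your logs. However, your PCR will meet only organisms that microscopy has failed to find twice, and differences in visibility can outweigh abundance. Clinical laboratories face this with blood cultures, where otherwise uncommon yeasts can form about half of the isolates left after two negative stains. I cannot say which group behaves that way in your broths, so find out as follows.

1. Match each identification to the original microscopy entries, leaving out control broths.
2. Make one row per group, with columns for detection by Gram, by phase contrast only, and by plating only.
3. Divide the plating-only count by the row total to get the double-miss rate. Divide the phase-contrast count by the last two columns combined to see how much the second examination helps.
4. Check that second-look detections, plating-only detections and no-growth broths account for all empty Gram smears.
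5. Target the group with the largest plating-only count. If your contaminant mix has shifted, rank by current prevalence times double-miss rate.

If only a few broths separate the leaders, gather more records before buying, and continue plating regardless.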